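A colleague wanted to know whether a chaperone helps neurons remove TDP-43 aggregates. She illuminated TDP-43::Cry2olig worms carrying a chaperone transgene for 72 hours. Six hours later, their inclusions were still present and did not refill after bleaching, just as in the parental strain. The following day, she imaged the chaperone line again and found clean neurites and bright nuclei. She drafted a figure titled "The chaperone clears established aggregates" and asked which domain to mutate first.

The mutants should wait until she has followed the parental strain for equally long. TDP-43::Cry2olig inclusions can disappear unaided after roughly half a day of darkness, despite being immobile at six hours. A brief bleaching recording says little about overnight survival. Her next-day images may therefore show ordinary reversal.

She should compare lifetimes in both lines at similar fusion expression, with a Cry2olig-only control. That means sampling at lights-off and 1, 6, 12, 16 and 24 hours later, using fresh animals each time because blue excitation can restart clustering. For each line, she should count inclusions over a fixed neurite length, subtract the mean for age-matched dark-reared worms, and divide by the same difference at lights-off. Mainly nuclear signal in intact neurons will distinguish reversal from cell loss.

An earlier fall in the chaperone line would support faster clearance, although it would not separate disassembly from degradation and new synthesis. Domain mutants should then be tested while the parental fraction remains near one. Reports of reversal are mixed, so her own parental curve must set that time.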